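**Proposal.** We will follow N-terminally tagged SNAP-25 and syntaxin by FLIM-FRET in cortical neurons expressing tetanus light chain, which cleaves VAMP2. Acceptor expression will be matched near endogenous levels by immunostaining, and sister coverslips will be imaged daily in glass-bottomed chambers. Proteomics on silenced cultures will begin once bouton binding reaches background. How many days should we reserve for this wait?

**Review.** Acceptor overexpression would be the usual objection, but your calibration covers it. My concern is that the start date rests on a precondition for the function, instead of the function. Preconditions can stay satisfied while later steps fail, making things look more operational than they are. Bacillus spores can keep a plasmid's resistance marker yet show none of its fluorescent surface protein, for reasons still unknown.

Here, two SNAREs can stay together after fusion has stopped. Your rule would class silent cultures as working, and postpone the proteomics while they age.

After VAMP2 cleavage, post-fusion complexes and shaft FRET nearly vanish within a day or two, but boutons keep about 12% binding, probably from binary complexes promoted by the active zone. Expect hotspots at roughly the untreated bouton-minus-shaft difference. Reserve two days, and replace the starting criterion with near-background shaft FRET plus loss of VAMP2 by immunostaining. When both are met, begin, even though the boutons still stand out.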